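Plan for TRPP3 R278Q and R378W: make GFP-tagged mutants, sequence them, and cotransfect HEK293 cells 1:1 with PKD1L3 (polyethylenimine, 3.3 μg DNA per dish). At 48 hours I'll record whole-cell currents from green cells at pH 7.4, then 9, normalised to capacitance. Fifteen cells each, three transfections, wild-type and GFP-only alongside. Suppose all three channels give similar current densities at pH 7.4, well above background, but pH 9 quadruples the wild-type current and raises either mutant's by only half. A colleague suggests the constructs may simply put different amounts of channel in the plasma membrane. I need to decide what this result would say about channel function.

I start with current being the product of channel number, open probability and single-channel current. Surface amounts could certainly differ, and dividing by capacitance only corrects for cell size. But I am comparing each cell with itself at two pH values, so channel number cancels, provided it stays steady during a brief solution change. Half as many normal channels would still give a fourfold rise.

What wouldn't cancel is background current, which could dilute the response of a poorly expressed mutant. To turn a fourfold rise into a 1.5-fold rise, a pH-insensitive background would have to supply about five sixths of the mutant's resting current. My currents are similar across constructs and well above the GFP-only level, so that doesn't fit.

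I also wonder whether the mutants could be fewer in number but already more open at pH 7.4, leaving less room for activation. That is possible, but it would itself be a change in channel function.

I would conclude that both R278Q and R378W blunt the alkaline activation of channels expressed with PKD1L3, while leaving them able to conduct. Surface abundance alone doesn't explain this. I wouldn't yet claim that basal gating is normal or that either residue is the pH sensor.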